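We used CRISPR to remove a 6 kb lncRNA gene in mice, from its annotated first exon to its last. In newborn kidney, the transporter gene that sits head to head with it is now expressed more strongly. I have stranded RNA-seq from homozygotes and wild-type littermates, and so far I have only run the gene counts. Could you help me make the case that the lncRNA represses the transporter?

A deletion can remove termination signals on both strands while sparing unannotated promoters, so gene counts may include transcripts that exist only in mutants. An antisense RNA that once ended inside your deletion could now enter the transporter, despite its divergent orientation.

Plot uniquely mapped coverage by strand through both flanking genes in both genotypes, scaled to show weak signal. Find transcripts that keep their start but lose their end, and follow them past the junction. If one reaches the transporter, report an effect of this allele and leave repression unresolved.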